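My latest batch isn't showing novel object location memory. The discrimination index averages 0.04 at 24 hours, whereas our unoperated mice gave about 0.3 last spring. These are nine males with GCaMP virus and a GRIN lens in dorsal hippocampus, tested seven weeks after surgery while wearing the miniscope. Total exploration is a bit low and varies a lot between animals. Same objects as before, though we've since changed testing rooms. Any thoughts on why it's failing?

I suspect the testing conditions first. Low, variable exploration suggests the mice are hampered by the scope or uneasy in the new room, and they may not sample enough to learn. Give them five or so days of handling and arena habituation with a dummy scope, and support the cable's weight.

The room may also lack usable landmarks, which this task depends on. Add large, high-contrast cues, keep lighting dim and even, and check for noise and odours. Train for ten minutes and test for five, counterbalancing locations. In your existing videos, see whether the mice that explored most during training discriminated better.

The third possibility is the preparation, as lens damage or excessive GCaMP expression can impair hippocampal function. Check your recordings for filled nuclei and recurring waves or field-wide bursts, and check placement and damage in histology afterwards. If you used high-titre GCaMP6s or jGCaMP8s and it reached dentate granule cells, it can cause seizures at about this stage. Their effect on this task is uncertain, but short sessions can miss them, so in that case record a day or two of video EEG soon.

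The quickest way to separate these is to run unoperated mice in the new room alongside your implanted mice, with and without the scope, using fresh objects each round. If everyone fails, fix the room. If only scope sessions fail, work on habituation and tethering. If implanted mice fail regardless, suspect the surgery or virus and reduce the dose or lens size next time. A one-hour delay is a useful fallback for showing that they can do the task at all.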